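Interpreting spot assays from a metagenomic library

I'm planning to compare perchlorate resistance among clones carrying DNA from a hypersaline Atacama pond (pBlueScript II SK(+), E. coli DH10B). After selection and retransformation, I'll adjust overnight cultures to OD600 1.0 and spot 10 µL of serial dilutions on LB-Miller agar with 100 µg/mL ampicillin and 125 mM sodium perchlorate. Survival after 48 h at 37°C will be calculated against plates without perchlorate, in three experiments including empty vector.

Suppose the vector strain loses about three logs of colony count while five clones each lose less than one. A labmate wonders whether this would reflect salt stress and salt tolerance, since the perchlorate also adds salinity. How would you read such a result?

The detail to notice is how much salt the plates actually contain. LB-Miller already has about 170 mM NaCl, so adding 125 mM sodium perchlorate brings the sodium salts to roughly 0.3 M, an increase of about 250 mOsm. That is the osmotic equivalent of LB with about 1.7% NaCl.

For salinity to explain your result, that load would have to stop 99.9% of the vector cells from forming colonies. E. coli handles it comfortably and still grows at around 0.5 M NaCl, with severe inhibition requiring considerably more. At your concentration, the salt might slow growth slightly, but 48 hours leaves ample time for colonies to appear. Even if a hypersaline library supplies salt tolerance genes, there is almost no salt-induced loss of colonies for them to rescue.

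I would therefore attribute the three-log loss to the perchlorate anion, which is strongly chaotropic, and read the five clones as perchlorate resistant, with more than a hundredfold better survival than the vector strain. Retransformation ties that advantage to the plasmids, and normalising each strain to its own perchlorate-free plate accounts for differences in viable cells at the same OD600.

Report the log survival of each clone with its spread across the three experiments, and rank clones only where their differences exceed that spread. Then sequence the five inserts and subclone or disrupt their reading frames to find the genes responsible.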